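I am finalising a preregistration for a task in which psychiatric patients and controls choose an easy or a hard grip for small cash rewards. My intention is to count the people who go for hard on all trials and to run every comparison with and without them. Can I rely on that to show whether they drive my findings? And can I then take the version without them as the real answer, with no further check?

Yes, you can rely on it to show which findings depend on those people. No, you cannot take the reduced version as the real answer, because the procedure does not say which version is more accurate.

It is worth doing. Some depression and schizophrenia samples contain about three times the control share of these participants. In depression, that makes the group average suggest a general readiness to work at low reward. In schizophrenia, a significant group-by-reward interaction can hinge on their inclusion, though they are reportedly not always more numerous than among controls. The picture changes from one lab to another, which makes your own counts essential.

The difficulty with exclusion is arithmetic. If a fraction f of a group always chooses hard, and the others do so at an average rate m, the group mean is f + (1 − f) × m. Exclusion lowers that mean by f × (1 − m). Other things being equal, the group with the larger f drops further, so you could create a patient deficit as well as uncover one.

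Register these steps:

1. Record f and the head count for each group.
2. With everyone included, obtain the group difference and its confidence interval for low reward, high reward and the increase between them.
3. Obtain the same three results after applying the exclusion to every group.
4. Calculate each symptom correlation both ways.
5. Inspect how far the estimates move and how much the intervals widen. Losing participants costs power, so do not judge by p-values alone.

A mixed model may be worth adding, but whether it copes with this subgroup is an open question, so keep both runs.

Then commit to a reporting rule. When these participants are rare, similarly frequent across groups and of little consequence to the estimates, give the counts and use the full sample. When any of those conditions fails, give the rates and both analyses, and mark any deficit appearing only after exclusion as provisional.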